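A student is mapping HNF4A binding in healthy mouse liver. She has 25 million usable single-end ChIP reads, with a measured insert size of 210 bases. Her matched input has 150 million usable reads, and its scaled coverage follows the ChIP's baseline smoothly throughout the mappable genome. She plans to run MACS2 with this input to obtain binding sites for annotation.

**1. Under what conditions does supplying an input create false peaks?**

MACS2 judges ChIP coverage against the larger of a genome-wide rate and local rates. Once an input is supplied, it provides those local rates. A sparse or uneven input can fall below the true ChIP background, letting many weak bumps reach significance. That possibility calls for runs with and without the input at one fragment length, followed by inspection of the added peaks.

**2. Do those conditions hold here?**

They do not. Her input is deeply sequenced and already known to track the ChIP baseline across the genome, so it is not underestimating the background. It should do its intended job of accounting for local biases, and her plan is sound.

**3. How should she proceed?**

She should make the ordinary call:

`macs2 callpeak -t chip.bam -c input.bam -g mm --nomodel --extsize 210 -q 0.05 -n hnf4a`

She should then remove blacklisted regions, verify that established HNF4A targets are present, record the settings and peak count, and annotate the list.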